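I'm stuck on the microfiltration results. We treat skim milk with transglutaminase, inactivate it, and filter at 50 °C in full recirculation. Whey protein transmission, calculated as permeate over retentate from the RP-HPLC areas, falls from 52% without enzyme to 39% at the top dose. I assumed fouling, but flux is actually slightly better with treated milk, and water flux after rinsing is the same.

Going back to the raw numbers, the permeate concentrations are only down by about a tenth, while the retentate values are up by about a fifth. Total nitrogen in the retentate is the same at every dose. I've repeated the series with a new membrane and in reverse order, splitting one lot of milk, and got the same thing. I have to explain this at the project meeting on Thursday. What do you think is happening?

Most likely, cross-linked casein is eluting under your whey protein peaks and inflating the retentate values. Transglutaminase cannot create whey protein, and constant nitrogen in full recirculation shows that the retentate isn't becoming more concentrated. Casein polymers largely stay behind the membrane, so the permeate figures should be sound.

Dividing by the untreated retentate value gives about 47% transmission at the top dose, so roughly eight of the thirteen lost points would be an artefact. True transmission could be higher, because the peaks can grow even while the enzyme consumes whey monomers.

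Before Thursday, overlay the retentate chromatograms and look for shrinking κ- and β-casein peaks with a rising baseline under the whey proteins. Then precipitate control and top-dose retentates at pH 4.6, centrifuge at 10,000 g for 15 minutes and inject the supernatants. Some cross-linked casein can stay soluble and mask a loss, so even if the increase disappears, compare the whey bands across doses by reducing SDS-PAGE. If gel and HPLC agree, recalculate the series from the supernatants. Otherwise, use pH 4.6 soluble nitrogen minus non-protein nitrogen in both streams, provided a gel shows little polymer in those extracts.

The remaining tenth in the permeate is probably real. If the control skipped a heat inactivation step, suspect denaturation and heat it identically. Otherwise, some whey protein may be cross-linked, or the deposit may be more retentive. Retentate whey monomers falling in step with the permeate point to loss before filtration, while a steady level points to the deposit. Resolving a tenth takes replicate, calibrated densitometry.

At the meeting, I'd present 52% versus a provisional 47% that assumes no whey monomer loss, with no sign of increased fouling.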